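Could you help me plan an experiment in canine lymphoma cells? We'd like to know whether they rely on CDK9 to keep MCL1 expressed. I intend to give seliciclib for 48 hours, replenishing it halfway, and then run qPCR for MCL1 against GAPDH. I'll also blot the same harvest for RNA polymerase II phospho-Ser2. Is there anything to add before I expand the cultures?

Yes, add a harvest a few hours after the first dose. In human colon cancer cells, seliciclib brings MCL1 mRNA down within hours, but the message climbs back within a day while phospho-Ser2 remains suppressed. If your canine cells behave similarly, you could see an excellent blot beside unchanged MCL1 and wrongly dismiss CDK9. Replenishing is no guarantee either: zebrafish larvae regain Ser2 phosphorylation within three days in flavopiridol that is renewed daily.

Here is how to find out what your cells do.

1. Split one culture into drug and vehicle flasks for collection at about three hours and at 48 hours. Repeat with independent cultures.
2. Take RNA and protein from every flask. Blot for phospho-Ser2 and, if available, total polymerase II, comparing with vehicle from the same hour.
3. Check GAPDH against a spike-in added per cell before trusting it. Transcriptional inhibitors can lower the reference and mask a real decrease.
4. Read the blots first. If phosphorylation is reduced at neither time, find conditions that inhibit before interpreting any RNA.
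5. If it is just as low at 48 hours as at three, and the MCL1 change is maintained, use your planned harvest.
6. If it has recovered, or the MCL1 change has faded, reversed or only just appeared, present the 48-hour result as what lengthy exposure does. These measurements won't tell you why it happened.
7. Should the times disagree, I would start by reading direction from the earliest RNA with a matching inhibited blot, as a lead to test.
8. Test it by depleting CDK9 genetically, because seliciclib also inhibits CDK2 and other kinases. Measure the protein lost, since normal MCL1 after slight depletion is uninformative.

The early RNA and protein pair matters most, so grow twice the cells and include it in your first run.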